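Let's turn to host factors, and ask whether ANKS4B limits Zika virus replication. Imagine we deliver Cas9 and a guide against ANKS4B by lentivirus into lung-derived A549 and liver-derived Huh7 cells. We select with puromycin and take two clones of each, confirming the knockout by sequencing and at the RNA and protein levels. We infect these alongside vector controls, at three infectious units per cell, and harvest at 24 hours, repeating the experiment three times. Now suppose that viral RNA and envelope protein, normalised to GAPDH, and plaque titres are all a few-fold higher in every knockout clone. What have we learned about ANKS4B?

Higher viral RNA, protein and infectious yield all point towards restriction, provided the differences come from losing ANKS4B. Clonal variation is one alternative, since individual clones, particularly of Huh7, can differ a few-fold in permissiveness. However, chance would have to push all four clones the same way in two unrelated backgrounds, which is unlikely.

The shared guide deserves more attention, because an off-target cut could recur across clones. It would have to disrupt another gene in all four, and that gene would have to restrain Zika in both lines. This is possible, but much less likely than an effect of the confirmed knockout. Restoring guide-resistant ANKS4B would test it directly.

A fall in GAPDH could inflate the normalised RNA and protein values, but it would not explain the plaque titres, which are measured independently.

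The results therefore support ANKS4B as a modest restriction factor for Zika virus in both A549 and Huh7 cells, with its loss raising replication and infectious output a few-fold by 24 hours. Because three infectious units per cell should infect most cells at the outset, the effect probably reflects yield per cell more than spread. The affected step, and whether ANKS4B acts directly or through a host pathway, remain open.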